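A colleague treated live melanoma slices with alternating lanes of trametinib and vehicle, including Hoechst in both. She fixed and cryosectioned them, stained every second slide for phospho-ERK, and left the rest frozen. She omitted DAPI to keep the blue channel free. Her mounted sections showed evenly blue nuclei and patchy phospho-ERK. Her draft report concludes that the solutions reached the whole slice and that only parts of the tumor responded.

Every Hoechst image here was taken after the sections had been in buffer. Wetting can spread previously localized dye to all nuclei, whether or not DAPI is used. Uniform blue therefore does not establish uniform delivery, and the patches could simply follow the lanes.

She should return to the untouched slides, warm them sealed with desiccant, and air-dry them in the dark. She should then image entire sections dry and unmounted, looking for bands along the delivery surface at the device's spacing.

Those maps can be aligned to the neighboring stained sections or, preferably, to the same sections after staining. Edges and holes must guide the fit, never phospho-ERK. After transferring the lane centers, she can compare stained area over tissue area for trametinib and vehicle, using strips of one width and depth that comfortably exceed the fitting error.

This explanation has only qualitative support, so she should also wet one imaged spare and see whether its bands spread. Her conclusion should wait for these checks.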